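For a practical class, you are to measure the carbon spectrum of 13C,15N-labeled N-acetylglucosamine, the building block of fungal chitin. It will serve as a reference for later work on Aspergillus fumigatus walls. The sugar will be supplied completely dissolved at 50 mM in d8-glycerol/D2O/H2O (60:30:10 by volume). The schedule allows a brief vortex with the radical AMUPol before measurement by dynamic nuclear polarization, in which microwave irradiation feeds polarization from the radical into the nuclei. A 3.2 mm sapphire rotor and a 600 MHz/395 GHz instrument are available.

Question 1. When does simple mixing fail to prepare a sample for this kind of measurement?

It fails with Aspergillus fumigatus mycelium that has been frozen and dialyzed. Mixing that material with radical solution gives no enhancement, and extending the mixing does not help. Grinding it in the solution for 10–15 minutes gives an enhancement of about thirty. How far this extends to other intact cells and tissues remains an open question. For those, one first compares the material's own peaks with microwaves on and off after mixing, and tries grinding if the gain is small.

Question 2. Which detail decides how the class sample should be handled?

The sugar is completely dissolved. Its connection with fungal walls is only chemical, since the tube holds no wall to penetrate, no clumps to break and no pockets of trapped water. Vortexing distributes sugar, radical and glycerol through a single liquid. Whichever feature of mycelium makes grinding necessary, a uniform solution needs only mixing, so the scheduled vortex is correct.

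Question 3. What should you do, from receiving the tube to recording the spectrum?

First, add AMUPol to a final concentration of 10 mM, which takes 0.5 µmol for 50 µL of sugar solution. Second, vortex until the radical has dissolved, and spin the tube briefly to collect the liquid. Third, pipette the solution into the sapphire rotor, avoiding bubbles, and seal and cap it. Fourth, insert the rotor into the cold probe, establish magic-angle spinning at 8 kHz, and let the temperature settle near 105 K. Fifth, tune the probe and set up carbon cross-polarization as you would for any frozen solution. Finally, turn on the microwaves and acquire the reference spectrum.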